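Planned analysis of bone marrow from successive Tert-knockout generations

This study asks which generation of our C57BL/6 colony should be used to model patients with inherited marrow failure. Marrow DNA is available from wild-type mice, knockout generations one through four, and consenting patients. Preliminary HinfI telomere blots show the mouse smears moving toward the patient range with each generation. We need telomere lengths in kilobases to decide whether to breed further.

Breeding decisions will rest on corrected lengths. About 10 kb of each mouse fragment is subtelomere, far more than in patients, so breeding until the smears align would overshoot the intended repeat length.

**Calibration.** Equal masses of all mouse digests, measured by fluorometry after cutting, will share one pulsed-field gel. Later generations will be repeated on a constant-field 0.7% gel so that small fragments are counted. We will probe denatured DNA and record net intensity ODᵢ at each size Lᵢ. For each gel, mean size M = ΣODᵢ/Σ(ODᵢ/Lᵢ) will be regressed on total signal ΣODᵢ. Because signal tracks repeat content, the intercept S represents the nontelomeric portion. Curvature or conflicting intercepts will prompt checks of loading and interstitial bands.

**Decision.** We will tabulate M and M − S with uncertainties and choose the generation closest to the patients' sequenced repeat lengths. If calibration fails, we will subtract 10 kb and mark the values approximate.

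**Verification.** Mixed-species quantitative FISH will test the selection. Nanopore sequencing will replace subtraction wherever the uncertainty in S rivals M − S.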